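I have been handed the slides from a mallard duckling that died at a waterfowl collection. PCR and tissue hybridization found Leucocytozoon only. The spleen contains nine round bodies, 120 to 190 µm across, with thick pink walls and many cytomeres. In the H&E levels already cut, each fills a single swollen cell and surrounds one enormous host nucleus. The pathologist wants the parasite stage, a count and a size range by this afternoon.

Large size, a thick wall and cytomeres can belong either to one megalomeront or to many ordinary meronts packed inside a blood vessel. That matters when a big Leucocytozoon structure shows no central body, meaning the greatly enlarged nucleus of its host cell. In such a case I would stain an adjacent section for smooth muscle actin and look for a cellular lining, enclosed erythrocytes and branches before accepting the wall as a capsule.

Here, though, each body occupies one cell and surrounds one enormous host nucleus. That nucleus is the central body, and a vessel full of separate meronts would not be organized around it. The defining feature is already on my slides for all nine, so the ordinary reading stands and I have no reason to order more stains.

I will match the profiles between levels so that I count each body once, and measure each at its widest. My report will say that the spleen contains nine Leucocytozoon megalomeronts, 120 to 190 µm in diameter, each with a central body.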